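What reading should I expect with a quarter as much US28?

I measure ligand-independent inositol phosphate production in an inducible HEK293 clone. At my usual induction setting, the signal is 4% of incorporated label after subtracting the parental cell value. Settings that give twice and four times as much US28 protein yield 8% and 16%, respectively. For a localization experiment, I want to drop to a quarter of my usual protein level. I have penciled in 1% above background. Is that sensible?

Yes, 1% above background is the right planning figure. Multiply your usual net signal by the fraction of protein remaining: 4% × 0.25 = 1%. Add the parental value back if you want the raw reading.

With US28, it is worth asking whether that multiplication is safe. When abundant, this receptor can behave as though much of it were spare, probably because a small amount nearly saturates something downstream. In that range, adding protein barely raises the signal, and taking away nine tenths of it only cuts the signal roughly in half.

Your own numbers settle the question. Doubling and quadrupling the protein double and quadruple the output, which puts your usual setting well below any plateau. Lowering expression takes you further from saturation, so you have no reason to fit a curved response.

Go ahead with the experiment. Keep normalizing to total incorporated label, run parental wells alongside, and verify the new protein level against dilutions of your usual lysate. Use enough replicates to distinguish the smaller signal from background.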